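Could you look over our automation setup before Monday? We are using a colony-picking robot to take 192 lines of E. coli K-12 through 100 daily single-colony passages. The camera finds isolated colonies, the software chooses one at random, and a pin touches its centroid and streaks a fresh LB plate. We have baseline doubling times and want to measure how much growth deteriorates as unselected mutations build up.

Change the pin step first. A colony's starved center is thought to favor stress survival, and sampling it daily tends to yield slower, hardier lines, exaggerating the deterioration. Aiming at the rim would understate it.

Keep the random choice, but lift the entire colony at a fixed age, by hand if necessary. Vortex it in 1 mL of sterile phosphate-buffered saline until clump-free, then have the robot promptly plate a dilution that gives isolated colonies.

The size of the bias on your robot is unknown. Parallel centroid-picked lines would let you measure it.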